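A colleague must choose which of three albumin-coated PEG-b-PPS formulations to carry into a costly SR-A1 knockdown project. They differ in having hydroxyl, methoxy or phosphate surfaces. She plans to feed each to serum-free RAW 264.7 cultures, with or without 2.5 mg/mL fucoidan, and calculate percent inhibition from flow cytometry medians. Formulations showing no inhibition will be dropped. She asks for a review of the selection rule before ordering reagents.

The rule could discard a formulation that does use the receptor. It assumes that fucoidan can only reduce uptake, yet in these cells, at this dose and without serum, fucoidan increases uptake of bare polymersomes with all three surfaces. The reason is unknown. Whether the same boost conceals blockade of coated particles is also unsettled, but zero inhibition is not grounds for exclusion.

She should revise the screen as follows.

1. Split every formulation into bare and coated portions, and test both with fucoidan and with vehicle. This gives twelve conditions, run side by side.
2. Wash the cells and keep serum out, so that the bare portions do not acquire serum proteins.
3. Give fucoidan or vehicle for 30 minutes, then fluorescent particles for 2 hours, both at 37 °C. Keep 2.5 mg/mL, because inhibition does not appear here at 0.25 or 0.025 mg/mL.
4. Check viability and surface SR-A1 at that dose.
5. Subtract cell-only background from each median. Divide the fucoidan value by the vehicle value, separately for bare and coated particles.
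6. Classify each surface using both ratios. Increased bare uptake with reduced coated uptake supports a coating-dependent, fucoidan-sensitive route. Increased bare uptake with flat or increased coated uptake is unresolved. Unchanged bare uptake permits the usual reading. Reduced bare uptake means that inhibition cannot be assigned solely to albumin.

She should expect a reversal with hydroxyl particles. Coated methoxy particles lose the rise but only trend downward, and coated phosphate particles trend upward. Her original rule would probably reject those two on inconclusive evidence.

Approve the screen with the bare groups added. Formulations that reverse should go forward for a test of SR-A1 specifically, and unresolved ones should stay on the knockdown list.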